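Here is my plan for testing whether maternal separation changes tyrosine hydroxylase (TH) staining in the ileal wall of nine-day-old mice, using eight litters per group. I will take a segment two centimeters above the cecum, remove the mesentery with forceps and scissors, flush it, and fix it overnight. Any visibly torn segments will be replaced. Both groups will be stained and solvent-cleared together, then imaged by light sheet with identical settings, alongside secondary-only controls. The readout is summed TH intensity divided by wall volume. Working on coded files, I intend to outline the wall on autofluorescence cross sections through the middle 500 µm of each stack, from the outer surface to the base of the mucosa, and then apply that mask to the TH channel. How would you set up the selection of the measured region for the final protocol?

Drawing the outline on autofluorescence in coded files is a good basis, because neither group identity nor TH brightness can steer your hand. Taking the middle 500 µm avoids the cut ends, where antibody enters most easily. Joint processing and fixed settings limit staining and imaging differences, and the secondary-only samples will show nonspecific background from that antibody.

The boundary I would think hardest about is the outer surface, since along one side your dissection creates it. Most TH in the ileal wall belongs to sympathetic axons, which arrive in dense bundles alongside the mesenteric vessels. Trim cautiously and bright stumps remain attached, difficult to distinguish from wall in cleared tissue. Pull slightly harder and you can peel away the thin outer muscle with its myenteric plexus. Neither need look like a tear, so replacing visibly damaged segments will not catch them.

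Because you sum intensity, a small remnant could add considerable signal with almost no volume, while a stripped patch would remove some of the most richly innervated tissue. At best, this adds scatter that eight litters per group can ill afford. If separated pups have less mesenteric fat or more delicate walls, the same handling could also produce a consistent group difference. Coding the files would not prevent that, because it would already be in the specimen.

Trimming each suspicious patch by eye would be difficult to reproduce. A fixed exclusion sacrifices some real innervation and narrows your claim to the remaining wall, but it samples the same anatomy in every pup. I cannot tell how large the artifact would be, though I am fairly confident that avoiding it is worth that loss.

I would keep your mask and central 500 µm, but omit a fixed sector, say 90 degrees, centered on the mesenteric attachment as located by the entering vessels. Before opening the TH channel, confirm on autofluorescence that the outer muscle is continuous around the remaining arc, and replace any segment where it is not.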